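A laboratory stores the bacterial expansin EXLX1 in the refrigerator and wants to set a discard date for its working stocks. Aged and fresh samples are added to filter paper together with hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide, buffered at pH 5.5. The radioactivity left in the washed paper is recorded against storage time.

These counts arise as HTG grafts cellulose onto the labelled oligosaccharide, a reaction that expansin stimulates. At HTG's optimum, pH 5.5, stimulation is insignificant, so fresh and spoiled stocks can look alike. Expect the strongest effect at pH 4.5 and a moderate one at 6–6.8. Test fresh expansin at all four values, and choose the largest reproducible ratio of blank-corrected counts with expansin to those without. Keep bovine serum albumin in every tube, since genuine stimulation survives it and nonspecific protein effects are suppressed. Evidence is limited, so validate against a fresh dose curve before dating stocks.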